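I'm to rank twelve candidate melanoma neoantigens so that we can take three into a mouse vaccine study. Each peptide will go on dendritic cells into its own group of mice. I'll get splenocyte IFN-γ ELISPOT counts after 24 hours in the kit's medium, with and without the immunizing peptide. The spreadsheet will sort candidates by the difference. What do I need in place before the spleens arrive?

Each candidate has its own immunization group, so any background peculiar to a group feeds straight into its rank. Proprietary ELISPOT medium can produce just such background. Whether it does with these peptides is unknown, so I'll freeze cells from every mouse and read the no-peptide column before sorting.

Eleven clean groups wouldn't clear the medium for a noisy twelfth. Raw totals could flatter that candidate, while subtraction could bury it if its responding cells also secrete without peptide.

If any mice run high, I'll replate their cells and some from quiet mice in both kit medium and RPMI without serum (2 mM glutamine, 0.1 mM nonessential amino acids, standard pyruvate and penicillin-streptomycin). That means 400,000 cells per well for 24 hours, with 20 µg/mL matching peptide and no-peptide, irrelevant-peptide and positive controls.

High counts in both media would send me to handling and activation in vivo, and vanishing recall to viability and the positive controls. If background drops only in RPMI with recall intact, I'll measure all twelve groups in RPMI and pick our three from those counts.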